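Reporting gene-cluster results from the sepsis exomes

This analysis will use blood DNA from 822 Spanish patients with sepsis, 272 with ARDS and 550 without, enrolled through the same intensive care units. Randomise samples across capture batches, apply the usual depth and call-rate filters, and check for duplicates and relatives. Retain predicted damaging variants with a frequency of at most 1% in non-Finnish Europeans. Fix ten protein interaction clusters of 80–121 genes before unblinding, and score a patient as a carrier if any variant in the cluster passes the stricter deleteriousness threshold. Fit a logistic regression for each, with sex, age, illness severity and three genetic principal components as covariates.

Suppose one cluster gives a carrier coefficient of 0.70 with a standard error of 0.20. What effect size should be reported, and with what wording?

Let's start with what we are comparing: carriers and non-carriers, all of whom have sepsis. Besides the cluster's biology, what could differ between those who develop ARDS and those who don't?

Ancestry is the main candidate. A European frequency filter lets through more variants in people with, say, North African ancestry, and pooling about a hundred genes accumulates that excess instead of cancelling it. But to create a coefficient of 0.70, ancestry would have to be strongly tied to both carrier status and ARDS after adjustment. Our groups come from the same units, and three principal components should absorb the broad differences. Some fine structure may remain, but it is unlikely to approach a doubling of odds. Calling errors could accumulate similarly, but with one DNA source and randomised batches, we can expect them to fall about equally on both groups.

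Next, we are picking one result out of ten. We have z = 0.70/0.20 = 3.5, giving a two-sided p of about 0.0005, or 0.005 after Bonferroni correction. The association survives, although an estimate highlighted for its significance may run somewhat high.

Then there is the scale. Exponentiating 0.70 gives 2.01, and exponentiating 0.70 ± 1.96 × 0.20 gives 1.36 to 2.98. Because a third of our patients have ARDS, doubled odds do not mean doubled risk. As a rough illustration, a 30% risk would become 46%.

So we report the adjusted odds ratio, alongside carrier counts and the other nine results: "Among patients with sepsis, carrying at least one rare, predicted damaging variant in this cluster was associated with approximately twice the odds of ARDS (odds ratio 2.01, 95% CI 1.36–2.98; p = 0.0005, Bonferroni-corrected p = 0.005 for ten prespecified clusters), adjusting for sex, age, illness severity and three genetic principal components."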